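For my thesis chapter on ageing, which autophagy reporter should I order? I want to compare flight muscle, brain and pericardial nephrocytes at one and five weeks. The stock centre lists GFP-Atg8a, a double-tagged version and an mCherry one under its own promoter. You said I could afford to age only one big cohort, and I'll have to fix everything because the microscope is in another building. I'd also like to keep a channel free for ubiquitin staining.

Order mCherry-Atg8a under its own promoter. It covers all three tissues without drivers, survives fixation well and leaves green and far-red free. GFP-Atg8a misses acidic autolysosomes, while the double tag takes two channels and its pH readout is less reliable after fixation.

The catch is that mCherry persists in lysosomes, so more puncta at five weeks could mean either more autophagy or slower clearance. To get the most from your cohort:

- Stain ubiquitin in far-red and Ref(2)P in green, as their accumulation supports impaired clearance.
- Age some non-transgenic flies alongside, because old tissues autofluoresce.
- Pilot fixation on young flies first, starting with 4% formaldehyde for 20 to 30 minutes.
- Check nephrocytes beforehand with Tor and Atg5 RNAi. In larval garland cells mCherry can be unreliable, and dimmer whole-cell GFP from the double tag can mean more autophagy, probably through rapid degradation. This varies between labs, and adult pericardial cells may differ.
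- Image each age promptly with identical settings, and freeze spare flies for westerns.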